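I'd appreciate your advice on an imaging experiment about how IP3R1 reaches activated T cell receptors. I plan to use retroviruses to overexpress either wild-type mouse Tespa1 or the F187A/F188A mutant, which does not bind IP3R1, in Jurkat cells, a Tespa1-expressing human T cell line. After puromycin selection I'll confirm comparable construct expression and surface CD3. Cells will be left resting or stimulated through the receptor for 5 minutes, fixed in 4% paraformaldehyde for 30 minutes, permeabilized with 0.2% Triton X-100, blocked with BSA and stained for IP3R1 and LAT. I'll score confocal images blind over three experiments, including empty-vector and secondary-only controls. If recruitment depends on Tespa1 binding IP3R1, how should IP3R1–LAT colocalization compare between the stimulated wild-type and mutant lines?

The comparison rests on Tespa1 acting as a bridge, joining the activated LAT signalling complex through PLCγ1 while binding IP3R1 on the endoplasmic reticulum. The F187A/F188A mutant should still reach that complex but fail to bring IP3R1 with it.

One concern is that Jurkat cells retain their own Tespa1, which could recruit IP3R1 in the mutant line. To erase the difference, the endogenous protein would have to support maximal recruitment and continue doing so despite an excess of mutant. That is unlikely with substantial overexpression. Both lines start with the same endogenous background, and the constructs compete with it for a limited number of docking sites. Wild-type protein fills those sites with functional bridges, whereas the mutant fills them with nonfunctional ones. Endogenous Tespa1 should therefore leave some residual recruitment and perhaps narrow the gap, without removing or reversing it. The empty-vector line shows how much recruitment it supports alone.

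A second concern is that Jurkat cells have a thin rim of cytoplasm, so endoplasmic reticulum and membrane LAT will overlap somewhat at confocal resolution regardless of binding. This raises the baseline, but cell geometry should be similar between lines, and the resting samples measure that overlap. Stimulation-induced enrichment of IP3R1 at LAT clusters should remain distinguishable, although it will indicate proximity rather than direct contact.

If recruitment depends on Tespa1 binding IP3R1, the stimulated wild-type line should show higher IP3R1–LAT colocalization than the stimulated mutant line. Wild-type cells should show a clear rise over rest, probably matching or exceeding empty vector. Mutant cells should show a smaller rise, at or below the empty-vector response, with a value below it suggesting dominant-negative competition. The experiment can make this comparison as designed, without first removing endogenous Tespa1.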